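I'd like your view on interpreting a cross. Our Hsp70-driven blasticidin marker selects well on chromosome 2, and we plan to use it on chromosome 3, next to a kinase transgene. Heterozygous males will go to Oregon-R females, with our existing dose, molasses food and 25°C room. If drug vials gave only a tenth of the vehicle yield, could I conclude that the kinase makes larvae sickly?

Not from that alone. You have relocated a gene whose usefulness depends on what its promoter does without a signal. That baseline can differ between genomic addresses, so protection adequate in one place may fail in another, probably through reduced expression. Your carriers could be healthy larvae dying of blasticidin, and the kinase would take the blame. Genotype adults from the vehicle vials: if about half are carriers, the transgene isn't appreciably reducing survival by itself.

With Hsp70 markers, the need for induction depends on site as well as drug. The baseline can cover G418, puromycin and blasticidin at a site where hph needs heat shock, and elsewhere blasticidin can need it too.

Recalibrate the new line over several doses, including zero, with Oregon-R alone in parallel. Leave one set unheated. Give the other 30 minutes at 37°C the day after setup, repeating on days 3, 5 and 7. Express each yield relative to vehicle with the same heating. If poor induction explains the shortage, heat should bring the cross towards 50% at a dose that still kills all Oregon-R.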